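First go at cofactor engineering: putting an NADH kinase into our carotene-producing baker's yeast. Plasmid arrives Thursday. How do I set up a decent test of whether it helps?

Compare carotene per gram of dry weight against the same strain carrying the empty vector.

1. Before Thursday, prepare selective medium and check the kinase's targeting, since full-length Pos5 goes to mitochondria and you most likely want cytosolic NADPH.
2. Transform both plasmids together and pick four to six colonies each, regardless of colour.
3. Inoculate 25 mL of selective medium with 2% glucose at OD 0.1 in 250 mL flasks, and shake at 30 °C. Use galactose for a GAL promoter.
4. Follow growth and collect pellets at 48 and 72 hours.
5. Bead-beat in acetone in dim light until colourless, then read at 450 nm against beta-carotene standards.

Report titre too, since slower growth can inflate content. If neither improves, retest with extra tHMG1, as precursors often limit first.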